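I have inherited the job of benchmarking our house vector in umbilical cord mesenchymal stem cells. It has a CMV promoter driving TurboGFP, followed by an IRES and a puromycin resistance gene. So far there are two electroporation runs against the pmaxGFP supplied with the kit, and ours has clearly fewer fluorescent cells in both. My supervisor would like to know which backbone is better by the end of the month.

What would I be ranking if I just divided those percentages? The backbone changes between samples, but so does the protein I am detecting. It is tempting to treat two closely related GFPs as the same, yet putting TurboGFP in place of the kit's aggregating GFP can by itself reduce brightness and percent positive. Faint expressers sink into the autofluorescence, and the kit plasmid wins without delivering any more DNA. So my first job is cloning.

I need precisely the same insert in both backbones, down to the bases around the start codon. Position matters too. The first gene of a bicistronic message gives around two-thirds of the expression it would give alone, and a gene after the IRES about a third of that. I will therefore move the entire TurboGFP-IRES-puro cassette into the kit backbone, replacing its GFP.

That gives me our vector (A), the new construct (B) and untouched pmaxGFP (C). I will electroporate equal molar amounts into the cord cells, adding a nonfluorescent plasmid sample for the gate. I will do three separate days, with every plasmid on every day, because passaging, density and reagent can shift things twofold.

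For both percentage and intensity, I will take ratios within each day. A/B answers my supervisor's question. B/C tells me what the insert costs, including its bicistronic arrangement. The existing runs only give A/C, the product of the two.

If A and B come out level beneath C, I will blame the insert and keep our backbone. If A falls below B, the promoter and intron region is my first suspect.

I should also see whether the positives form a shoulder on the negative peak, since that makes the count sensitive to brightness. I won't write "poorer delivery" without something like plasmid qPCR on isolated nuclei. The evidence on these GFPs is slim and the aggregate explanation is unproven, so I will rely on my own B/C and borrow no correction factor.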